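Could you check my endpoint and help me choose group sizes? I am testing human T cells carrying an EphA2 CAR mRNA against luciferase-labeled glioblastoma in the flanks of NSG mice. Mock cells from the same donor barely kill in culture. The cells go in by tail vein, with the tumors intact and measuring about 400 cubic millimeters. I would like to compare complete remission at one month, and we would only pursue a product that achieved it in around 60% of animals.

Your remission endpoint is reasonable. It becomes uninformative when unexpanded T cells are injected directly onto the small remnant of a nearly completely resected subcutaneous tumor, because even mock cells can then clear most tumors. You are treating bulky, intact tumors through the circulation. There is no tiny remnant flooded with T cells, so you have no reason to assume that high control rate or to move your primary endpoint into the first week.

Go ahead with a conventional design.

1. Define complete remission beforehand, for example as no palpable tumor and background-level bioluminescence on day 30. Count animals removed for tumor progression as failures, and specify how other deaths will be handled.

2. Randomize by starting tumor volume to targeted CAR, mock, irrelevant-CAR or saline treatment. Match donor, culture conditions, cell dose and schedule across the T cell arms. Name CAR versus mock as the primary comparison.

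3. Calculate mice per arm as 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the assumed remission rates. This aims for 80% power at two-sided 5% significance. Your 60% target against an assumed 10% for mock gives 11 after rounding up. The approximation is optimistic for small groups, so budget for about 15 and confirm with an exact power calculation. Check the 10% assumption against your own control records.

4. Have someone unaware of treatment measure tumors two or three times weekly, and image weekly. Monitor weight and signs of graft-versus-host disease, and follow your approved humane limits.

5. Compare day-30 remission with Fisher's exact test, and report the difference in proportions with a confidence interval. Use the irrelevant-CAR arm to judge whether the benefit depends on target recognition.

6. Report growth curves and survival as secondary outcomes.

If targeted cells produce clearly more remissions than both T cell controls, you can read that as CAR benefit in the usual way.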